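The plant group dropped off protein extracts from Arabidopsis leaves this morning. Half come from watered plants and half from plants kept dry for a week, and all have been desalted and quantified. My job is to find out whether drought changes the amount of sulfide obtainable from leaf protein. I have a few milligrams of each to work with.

The customary move is to incubate with alkali and ascorbate, but that supposed reductant is dispensable, and in NaOH at 80 °C it costs much of albumin's signal. The reason is unsettled. I will omit it and rely on thorough heating.

For 0.5 mg protein in 50 µL, I need 100 µL of 0.4 M trisodium phosphate, chosen because NaOH scatters more, and 50 µL of 0.5 M SDS. Zinc acetate (15 µL, 10%) must precede the heat, or most sulfide goes uncaptured. Capped tubes then get 45 minutes of shaking at 95 °C.

Next I spin (8,000 g, 2.5 minutes), wash the solids three times with PBS and suspend them in 200 µL water. Color develops for 30 minutes with 50 µL of 70 mM N,N-dimethyl-p-phenylenediamine and 40 mM ferric chloride in 4 M HCl. Matching blanks and sulfide standards convert absorbance at 663 nm into alkali-labile sulfur, which I divide by protein mass.

I cannot assume leaves behave like albumin, so I will first verify spike recovery and the heating plateau.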